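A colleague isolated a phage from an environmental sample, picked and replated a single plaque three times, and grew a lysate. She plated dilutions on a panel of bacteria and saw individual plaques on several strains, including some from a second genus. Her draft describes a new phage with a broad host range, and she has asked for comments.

The plating is sound, but the conclusion goes beyond it. Two unrelated phages can stay together through three rounds of picking, and their lysate will plaque on every strain that either infects. Individual plaques show that something replicated without showing what it was.

She should sequence the lysate she actually plated, assemble the reads de novo, and inspect every well-covered contig for a second genome. Mixed bases may reveal close relatives that assembled as one. She should also measure capsids and whole tails on many intact particles by electron microscopy, looking for size groups before averaging. If two genomes and two clearly different tail lengths appear, the ratio of tape measure gene lengths should approximate the ratio of tail lengths, giving a provisional pairing.

Next, she should test plaques from each susceptible strain by genome-specific PCR, with uninfected lawn as a control. One genome, one particle type and matching plaques would support her claim, though a rare contaminant could be missed. Until then, the draft should say that the lysate formed plaques on these strains and that its purity was not independently confirmed.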